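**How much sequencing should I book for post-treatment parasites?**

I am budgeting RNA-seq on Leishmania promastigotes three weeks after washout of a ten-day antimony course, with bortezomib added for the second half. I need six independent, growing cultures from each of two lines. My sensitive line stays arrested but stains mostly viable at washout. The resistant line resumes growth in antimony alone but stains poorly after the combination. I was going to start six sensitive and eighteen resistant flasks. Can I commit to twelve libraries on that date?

**Best answer**

Not yet, because your library count depends on regrowth, and your spare flasks may be on the wrong line. Arrested cells can stain as viable without ever dividing again, whereas a few competent cells can rebuild a culture.

Pilot both lines on this exact schedule, with antimony-only controls. Inspect washed, independent cultures weekly, confirm positives by passage, and estimate p as the fraction regrown by day 21, with a binomial interval. For each line, choose n so that P[Binomial(n, p) ≥ 6] reaches the confidence you want.

If you must budget today, assume roughly 20–25% recovery for the sensitive line and 90% for the resistant one. At p = 0.25, you need 40 flasks for 95% confidence, and the tempting 24 succeeds only a little over half the time. At p = 0.9, eight suffice. Together, those give about a 92% chance of filling both groups.

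These rates have little evidence behind them and may not hold for your lines. Rerun the calculation with lower values, and book once the pilot is in.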